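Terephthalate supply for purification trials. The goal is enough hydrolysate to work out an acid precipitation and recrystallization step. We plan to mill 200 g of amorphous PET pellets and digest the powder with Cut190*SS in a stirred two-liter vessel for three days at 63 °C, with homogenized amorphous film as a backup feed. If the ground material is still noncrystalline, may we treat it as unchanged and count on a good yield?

1. Freeze the pellets in liquid nitrogen, then mill. Without this, they stay noncrystalline but gain rigid amorphous material, and degrade only about as much as unground film.
2. Keep unground samples of both feeds. Lengthy homogenization in water also trades film's mobile amorphous material for rigid, which crystallinity won't reveal.
3. Scan ground and unground samples by differential scanning calorimetry, calibrated for heat capacity. Take the first heating, which preserves the evidence of processing.
4. Record the mobile fraction as the glass-transition step divided by 0.405 J/(g·K), because only mobile material contributes. Record crystallinity as (melting enthalpy − |cold-crystallization enthalpy|)/(140 J/g), and the rigid fraction as one minus both. These values describe batches and are not rejection limits.

Is freezing sure to improve the yield? You can rely on the scans to expose a shift, and pre-frozen powders do degrade about twice as much in assays with this enzyme, temperature and duration. However, they come from different mills, so surface area could explain the gain, and it isn't established at other scales. Checking it in your vessel is worth a try: grind one lot both ways in your mill and compare release from equal masses, side by side, before it plateaus. Make the production batch from pre-frozen pellets.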